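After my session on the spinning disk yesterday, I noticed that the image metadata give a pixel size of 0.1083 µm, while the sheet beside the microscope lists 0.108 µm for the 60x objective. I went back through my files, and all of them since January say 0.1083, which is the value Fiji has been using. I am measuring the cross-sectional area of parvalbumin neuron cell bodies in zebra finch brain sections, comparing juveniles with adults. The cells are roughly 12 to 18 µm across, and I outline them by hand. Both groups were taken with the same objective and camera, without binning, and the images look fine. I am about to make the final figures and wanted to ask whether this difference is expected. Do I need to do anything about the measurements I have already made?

No, your measurements are fine as they are. The sheet simply gives the same number rounded to three decimal places. A camera with the common 6.5 µm pixels behind a 60x objective gives 6.5 divided by 60, or 0.1083 µm per pixel, matching your metadata.

The difference amounts to about 0.3% in length and 0.6% in area, well below the variation in outlining by hand. Both groups also share the same calibration, so it cannot affect your comparison of juveniles and adults.

Keep 0.1083 µm for the scale bars and methods, and go ahead with the final figures.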